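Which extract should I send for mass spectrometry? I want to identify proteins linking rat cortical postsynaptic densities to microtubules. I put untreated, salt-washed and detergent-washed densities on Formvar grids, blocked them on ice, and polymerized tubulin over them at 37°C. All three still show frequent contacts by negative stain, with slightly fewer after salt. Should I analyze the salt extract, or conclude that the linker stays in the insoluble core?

Repeat the binding assay with a second block at 37°C before choosing either fraction. Formvar blocked only on ice can retain microtubules in the warm, and these cross particles by accident. A wash could have removed your linker and still left plenty of apparent contacts.

After the cold block and rinse, float each grid for 15 minutes at 37°C on 10% normal goat serum in Tris-buffered saline, with protease inhibitor cocktail at 1:100. Rinse briefly, then add tubulin. Warm buffer is no substitute, because it supplies nothing to cover any sites that warming exposes.

That mechanism is unproven and the size of the bias is unknown, so measure it. Count microtubules per random field on sample-free grids given no block, the cold block, or both. The first confirms assembly, and the last should be almost empty. If it is not, lengthen the warm block.

Then score each preparation against identically blocked latex beads of similar size. If untreated densities exceed the beads and one wash brings them down toward that baseline, its extract is a sensible candidate.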